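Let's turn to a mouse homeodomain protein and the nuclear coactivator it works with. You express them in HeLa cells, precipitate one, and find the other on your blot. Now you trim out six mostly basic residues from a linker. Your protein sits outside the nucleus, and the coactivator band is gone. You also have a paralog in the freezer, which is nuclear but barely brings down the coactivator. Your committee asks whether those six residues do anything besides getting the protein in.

Most of you would attach a viral nuclear localization signal, an NLS, and call the motif import-only if the band returned. But think about what you have just attached. You took away a short basic sequence and supplied another one. If the coactivator accepts either, your band returns and you overlook a binding determinant. Could you put it at the far end of the protein? You could, and it might serve there too. With only that blot, your honest answer is that the binding role is unresolved.

So work inside the original motif. First, line it up with the four-residue core of the classical monopartite NLS. Importin wants basic residues in the first, second and fourth places. It cares least about the third, and that is your opportunity. If your signal is bipartite or nonclassical, you will have to find its tolerant positions before going on.

Second, change that third residue and nothing else. Do not add an NLS. Make one version with alanine and another with a milder replacement, borrowing the residue your paralog has at that position.

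Third, go to the microscope and make sure each mutant is still nuclear. Then run the co-IP beside wild type and the deletion. If a mutant is in the nucleus and has lost the coactivator, the motif matters beyond import, whatever the rescue showed. That is the result to remember. If both still associate, you know only that those swaps are tolerated. The basic residues could still be doing two jobs.

Fourth, turn the experiment around. Rewrite the paralog's own NLS to match your motif, check that its localization hasn't changed, and look for a gain. Try every candidate site, since a folded neighbor can hide the motif. A gain strengthens your case, while a blank lane tells you little.

Be modest with your committee. The evidence here is slim, the mimicry explanation hasn't been tested, and we don't know how often rescue deceives. Flanking sequence may matter too, and an overexpression co-IP shows neither direct contact nor relevance in a mouse.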